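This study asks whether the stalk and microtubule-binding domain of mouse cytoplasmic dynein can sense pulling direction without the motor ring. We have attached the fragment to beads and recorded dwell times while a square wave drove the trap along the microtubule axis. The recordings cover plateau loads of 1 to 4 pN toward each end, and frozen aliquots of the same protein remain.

We will attribute asymmetry to the fragment only if it appears under slow loading. Abrupt jumps can create a directional difference, possibly by altering the bond, and trimming early releases cannot undo that. We will therefore sweep the stage beneath a stationary trap at about 5.5 pN/s, using the remaining aliquots and keeping attachments formed at zero force. Each direction's detachment rate will be the measured loading rate times the rupture-force probability density, divided by the surviving fraction. If these curves depart from the square-wave rates, we will report protocol dependence.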